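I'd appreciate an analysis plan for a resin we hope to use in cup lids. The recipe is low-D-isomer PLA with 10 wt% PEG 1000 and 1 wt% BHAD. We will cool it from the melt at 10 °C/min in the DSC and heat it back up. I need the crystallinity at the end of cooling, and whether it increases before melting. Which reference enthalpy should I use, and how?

Use the α enthalpy for both scans, just as the high crystallization temperature of this recipe would ordinarily suggest.

The troublesome blends are those with around 15 wt% PEG and no nucleating agent. They form α on cooling, yet their peak lies below 100 °C and they give an exotherm before melting. People consequently choose α′ and get a cooling crystallinity about 1.3 times too high. For those blends I would ask for an X-ray pattern of the cooled specimen and assign each scan separately.

Your recipe includes 1 wt% BHAD. In a 10 wt% PEG blend, that lifts the cooling peak by nearly 40 °C and gives α throughout. The usual reading and the actual form agree, so proceed as follows.

1. Dry and weigh the specimen. Multiply its mass by 0.89, since neither additive contributes to PLA crystals.

2. Melt it fully, cool at 10 °C/min and reheat. Record enough of the melt region in each direction to fit a reliable baseline.

3. Extrapolate the melt baseline of the cooling scan to lower temperatures. Integrate the signal relative to it from the melt to a temperature T (°C) below the crystallization peak and above the glass transition. Express the heat per gram of PLA.

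4. Calculate Δhα = 45.7 + 0.74T − 0.0011T² J/g at that T. Divide your heat by it to obtain the fraction crystallized during cooling.

5. Treat the reheating scan the same way, using its own melt baseline. Integrate between the melt and a series of temperatures, and divide each heat by Δhα at the corresponding temperature. This gives crystallinity as the specimen warms.

6. Compare the maximum of that curve with the cooling value. Run replicates to see whether any gain exceeds the scatter from baseline placement.

Put both the cooling value and the reheating maximum in the lid specification as α crystallinity.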